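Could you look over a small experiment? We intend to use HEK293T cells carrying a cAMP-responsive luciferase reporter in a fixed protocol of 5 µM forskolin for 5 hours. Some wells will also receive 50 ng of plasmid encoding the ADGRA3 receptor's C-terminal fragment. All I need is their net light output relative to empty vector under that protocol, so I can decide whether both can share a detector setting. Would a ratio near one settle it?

Yes. In HEK293T cells at this dose, the fragment's stimulation through Gs and inhibition through Gi/o nearly cancel. That misleads anyone asking whether it is active, who would need to vary forskolin and uncouple Gi/o. You are asking only how much light one defined condition produces, and that number holds whatever pathways lie behind it.

Match total DNA and treatment, run replicates, and divide mean fragment luminescence by mean vector luminescence. If the ratio is near one, record little net change under your protocol and use the same detector setting.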